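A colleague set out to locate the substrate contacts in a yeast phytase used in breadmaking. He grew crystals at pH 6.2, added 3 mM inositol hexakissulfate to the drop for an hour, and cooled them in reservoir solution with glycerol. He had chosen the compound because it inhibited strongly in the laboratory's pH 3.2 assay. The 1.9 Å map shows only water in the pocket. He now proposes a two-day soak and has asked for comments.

Measure inhibition from pH 6.2 down to about 2.5, then soak where it is strongest and the crystals still diffract. A sulfated analogue can be around a hundred times less potent 2.5 units away, even at a pH that suits phytate binding, and two more days would not change that equilibrium. Use fresh solution with inhibitor near saturation and enough buffer, around 0.6 M, to withstand carryover and the ligand itself. Hold all of these conditions through cryoprotection so that the inhibitor stays bound. Support for this approach is limited, so his own measurements should set the pH.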